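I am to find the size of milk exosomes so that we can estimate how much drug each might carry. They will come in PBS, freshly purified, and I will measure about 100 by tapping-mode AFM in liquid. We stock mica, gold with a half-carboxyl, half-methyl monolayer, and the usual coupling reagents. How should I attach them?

I want a property of free particles, but can only measure stuck ones. Whatever holds a soft object can squash it, and may also decide which objects remain to be seen.

EDC/NHS on the gold sounds kindest, since it avoids a polycation. Yet it captures fewer exosomes and leaves them shorter, probably because hydrophobic contact and direct anchoring pull membranes flat. Their volume-equivalent diameters roughly halve, possibly through rupture or selective capture, so I would badly underestimate capacity.

Calculating volume cannot recover missing vesicles, so I will start with poly-L-lysine and glutaraldehyde on mica. That means 0.01% poly-L-lysine, 0.2% glutaraldehyde and then 15 µL of sample, for 30 minutes each, with PBS rinses after each. The evidence for this choice is thin, so I will compare sizes with electron microscopy of the same stock before quoting a capacity.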